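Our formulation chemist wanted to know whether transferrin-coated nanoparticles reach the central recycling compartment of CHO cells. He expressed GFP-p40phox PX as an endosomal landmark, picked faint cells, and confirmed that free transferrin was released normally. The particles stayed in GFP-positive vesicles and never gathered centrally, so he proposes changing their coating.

Changing the coating is premature, because the destination may be missing. Expressed PX masks PI3P and, like Vps34 inhibition, can dismantle the pericentriolar Rab11a compartment without slowing transferrin release. Faint cells can be affected too.

He should repeat the uptake in probe-free cells, alongside PX, GFP-only and non-binding R57Q cells. Confocal stacks stained for Rab11a and γ-tubulin will show whether a central cluster exists and whether free transferrin reaches it after 45 minutes. The probe evidence comes from mouse fibroblasts, so CHO cells and particles need this check before he judges delivery.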